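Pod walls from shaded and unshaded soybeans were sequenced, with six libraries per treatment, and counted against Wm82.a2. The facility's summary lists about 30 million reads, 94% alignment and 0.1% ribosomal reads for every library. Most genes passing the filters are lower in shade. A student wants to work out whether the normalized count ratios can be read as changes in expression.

Start by comparing the rRNA fraction, f, between treatments. A library of N reads holds fN from rRNA and (1−f)N from everything else. Wm82.a2's dozens of ribosomal DNA models draw on the first pool, while normalization to mRNA divides by the second. Their values therefore scale as f/(1−f). Unequal f can carry them all through the filters in one direction, and they must then be identified and counted apart.

Here f is 0.001 throughout, so the between-treatment ratio is 1 and no such block arises. Read the normalized ratios as expression changes in the ordinary way.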